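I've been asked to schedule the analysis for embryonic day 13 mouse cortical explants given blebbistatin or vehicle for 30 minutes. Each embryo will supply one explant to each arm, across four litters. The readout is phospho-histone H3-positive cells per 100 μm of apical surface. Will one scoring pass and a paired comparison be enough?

Differences in developmental stage would be the first worry, but pairing within embryos removes them.

I am dividing by a dimension of drugged tissue, though, and a ratio misleads whenever the treatment moves its denominator. Nocodazole can do that: with microtubules gone, endfeet widen, the surface lengthens, and density falls about a fifth with no cells lost. Labs differ on this, so anyone using that drug should measure the expansion and multiply it back in.

That error requires the surface to change size. My drug is blebbistatin, which inhibits myosin II. In this tissue it prevents curling but leaves endfoot size essentially unchanged, so 100 μm represents the same number of progenitors in both arms.

I'll book one pass, calculate ordinary densities, and compare the pairs, allowing for litter.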